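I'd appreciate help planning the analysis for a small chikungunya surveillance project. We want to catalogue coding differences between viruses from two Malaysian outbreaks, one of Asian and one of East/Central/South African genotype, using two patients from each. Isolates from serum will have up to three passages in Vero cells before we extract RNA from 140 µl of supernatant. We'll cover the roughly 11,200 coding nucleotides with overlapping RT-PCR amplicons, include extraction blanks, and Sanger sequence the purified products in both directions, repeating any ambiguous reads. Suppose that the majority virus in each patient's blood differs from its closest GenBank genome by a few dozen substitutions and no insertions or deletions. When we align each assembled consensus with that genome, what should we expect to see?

Let's follow the virus from the serum tube. While it waits or is thawed, some particles lose infectivity, but nothing is replicating, so the sequence stays the same. Once in Vero cells, it copies itself with an error-prone polymerase, free of antibodies and with little interferon pressure. New variants arise continually, and we need to ask whether any can displace the patient's majority sequence.

Could a deletion take over? Shortened genomes do arise in culture, especially with repeated passage at high multiplicity, and parts of nsP3 tolerate small deletions. To replace our consensus, however, a variant must climb from rarity to about half the population. Defective genomes depend on intact helpers, and a viable deletion would need a large advantage to sweep within three passages. That is unlikely. A point change favoured in culture is more plausible, but we would roughly expect zero to two per isolate, against a few dozen inherited differences.

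At extraction, replication stops and the population is fixed. RT-PCR then adds scattered errors, but because we sequence the pooled product directly, each is normally too rare to show. Sanger reads report the majority, with variants below roughly 20% largely invisible. Reading both strands and repeating ambiguous stretches should remove most false base calls.

So we should expect each consensus to align with its closest genome without internal gaps, with both reading frames preserved and a few dozen substitutions, essentially those in the patient's virus. That is roughly 99.5 to 99.8% identity, with most changes probably synonymous and perhaps an occasional mixed peak. We should trim primer sequences, translate the two polyproteins and record passage numbers, remembering that the opal stop near the end of nsP3 is normal where present. Comparing the two genotypes with each other will show far more differences, possibly including real nsP3 gaps. If one unusual amino acid change becomes central to our conclusions, we can confirm it from the original serum.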